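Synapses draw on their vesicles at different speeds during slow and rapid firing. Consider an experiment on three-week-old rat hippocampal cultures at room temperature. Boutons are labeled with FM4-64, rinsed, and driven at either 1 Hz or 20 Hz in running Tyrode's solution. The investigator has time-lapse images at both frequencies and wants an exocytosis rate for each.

Fitting these curves directly risks underestimating both rates. A fused vesicle dims only to the extent that its dye escapes before the membrane is recovered, and running solution carries off only molecules that have already detached. Retaining half the dye roughly halves the estimate.

Collect new curves with about 1 mM of a β-cyclodextrin scavenger (Captisol or Advasep-7) and glutamate receptor blockers flowing from the rinse through the last stimulus. Scavenger confined to the rinse cannot capture dye that later fusions expose.

Laboratories have not all found the same behavior, so compare FM4-64 alone, FM4-64 with scavenger, and rapidly dissociating FM2-10 with scavenger. Accept the rates when FM2-10 offers no further acceleration, and otherwise improve clearance.

Discard runs whose baseline fades by over about 1.5% per minute. End with 100 seconds at 20 Hz, subtract the residue, and normalize to baseline. Divide each window's rate of loss by its initial fluorescence, using 20-second windows at 20 Hz and 90-second windows at 1 Hz. Report the 1 Hz values separately, because they decline with time.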